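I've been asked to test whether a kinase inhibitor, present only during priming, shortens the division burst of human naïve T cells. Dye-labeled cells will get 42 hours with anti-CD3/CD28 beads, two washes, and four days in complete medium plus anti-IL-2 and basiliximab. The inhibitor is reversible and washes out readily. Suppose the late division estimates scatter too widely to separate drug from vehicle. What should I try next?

Drug carryover is the obvious worry, but this compound washes out and I'm washing twice.

I'm more concerned that my way of isolating one process takes away something the cells live on. Any assay built like that loses material as it runs, so the last measurements are the weakest, and they describe only whatever endured.

Here I'm shutting off IL-2 so that it can't add divisions, and deprived T cells die. Both plateaus would be estimated from remnants. I could miss a real drug effect, or mistake uneven losses for a shorter burst. Extra wells would give me more events, but from the same selected survivors.

The next thing to try is adding IL-2 together with the blockers. I couldn't have deduced that, since the dose is about three times what the antibodies can neutralize, yet in briefly activated naïve cells it supports survival without prolonging division. Residual signaling through the receptor's beta and gamma chains may explain this, though that is unproven.

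I'll replate both arms in 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab and 31.6 U/mL IL-2. Because the inhibitor may weaken priming, each arm needs its own antibodies-only control. I'll divide each generation's live count by two to the power of its division number, then check that supplementation raises the late totals while leaving mean division number unchanged wherever both conditions are countable. If division increases, I'll reduce the dose.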